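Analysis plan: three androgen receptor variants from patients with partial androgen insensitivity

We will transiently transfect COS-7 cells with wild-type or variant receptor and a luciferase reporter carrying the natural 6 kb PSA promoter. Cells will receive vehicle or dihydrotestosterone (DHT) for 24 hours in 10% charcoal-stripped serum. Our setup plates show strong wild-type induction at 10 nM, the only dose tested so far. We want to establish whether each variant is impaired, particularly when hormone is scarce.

Luciferase signal arises when hormone-bound receptor assembles on a promoter and drives transcription, so the promoter shapes the dose response. That response can be much steeper, and need far more DHT, than binding affinity suggests. Scaling down from 10 nM with a subnanomolar EC50 could overestimate induction tenfold or more.

1. We will base expectations on this promoter in these cells: about 1-fold at 0.1 nM and only 1- to 2-fold at 1 nM, even for wild type. Results differ between laboratories, so this must be checked locally.

2. We will pilot PSA beside a reporter with two hormone response elements and a TATA box, from 0.1 to 100 nM. The tandem reporter should respond well at 1 nM and, if it does, will carry the low-hormone comparison. We will also compare vehicle signals, since high background compresses fold induction.

3. PSA doses will include 2, 3 and 5 nM to resolve the rise, and 30 and 100 nM to seek the plateau. We will fit fold = 1 + (maximum − 1) × c^n / (EC50^n + c^n), where c is concentration and the slope n is free. A slope of one cannot fit if baseline-subtracted signal rises more than tenfold over a tenfold dose step.

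4. Flat low-dose PSA results will be considered a probable promoter effect if the parallel 10 nM control and tandem reporter both respond.

5. Signals will be normalized to receptor protein and expressed relative to vehicle-treated wild type, preserving basal differences. We will calculate 100 × (variant / wild type − 1) in vehicle and at each responsive dose, because a low-dose loss can become a high-dose gain.

6. Important variants will be confirmed on PSA at responsive doses, since an effect can occasionally reverse between promoters.

Any change in cells, serum, ligand or receptor level will require a new pilot. We will not assume that endogenous genes share the reporter's threshold.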